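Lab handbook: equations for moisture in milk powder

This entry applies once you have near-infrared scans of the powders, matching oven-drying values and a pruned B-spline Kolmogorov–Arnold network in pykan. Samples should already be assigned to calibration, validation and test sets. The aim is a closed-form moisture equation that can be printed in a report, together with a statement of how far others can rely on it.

1. Forward all calibration scans immediately before symbolic conversion, because the cache may hold just one mini-batch. Follow conversion with about 200 steps of joint constant refitting, without the sparsity penalty.

2. Cover about ten seeds. **Repeat at least three about six times each**, including the worst and the one to be reported, both within a session and after restarting. A single run can mislead, because identical settings can yield good or useless equations, and one steady seed guarantees nothing about another.

3. Store each equation at once, as it may never reappear.

4. Verify that the network itself repeats, so that leftover variation can be assigned to conversion.

5. Log term count, both models' validation accuracy, and fidelity: 1 − Σ(equation − network)²/Σ(network − network mean)², using validation predictions. This separates bad copying from bad modelling.

6. Count fidelity under about 0.5 as failure. Little evidence supports that limit, so inspect accuracy even after a pass and track our own failure rate.

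7. Select before testing, to keep the test unbiased. Report coefficients, seed and test score, plus median, range and failures, separately within and between seeds.

8. Also train with power-function edges, which supply a formula directly, though possibly a longer one.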